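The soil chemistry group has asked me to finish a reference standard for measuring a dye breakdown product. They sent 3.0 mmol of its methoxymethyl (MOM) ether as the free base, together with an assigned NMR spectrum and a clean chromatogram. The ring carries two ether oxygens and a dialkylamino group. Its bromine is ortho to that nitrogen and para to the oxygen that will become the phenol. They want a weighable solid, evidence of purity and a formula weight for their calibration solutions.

My first job is to consider the ring after deprotection. A para hydroxyl and an ortho amine will both activate the carbon carrying bromine. If I reach for methanolic HCl as usual, I risk contaminating the standard with its debrominated and chlorinated analogues, and the latter may be hard to remove.

The likely reason is that the ring accepts a proton and surrenders bromine to the halide. Chloride turns that into a source of electrophilic chlorine. Bromide produces Br₂, which can rebrominate the ring. My main decision, then, is to use HBr. I must also keep out hydrochloride salts and other chloride sources, along with electron-rich scavengers that could make bromine loss permanent.

Support for this approach is thin, so I will take 0.10 mmol through these steps before committing the rest.

1. I will dissolve the ether in dry methanol at about 0.1 M, which means 1.0 mL for the pilot, and cool it to −60 °C.
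2. Working in the hood, I will add about 4 equivalents of acetyl bromide, or 30 µL at this scale. It must go in slowly because it generates HBr exothermically.
3. I will keep the mixture cold for 30 minutes, stir it at room temperature for about 12 hours and check that the ether is consumed.
4. I will remove the volatiles under vacuum, skipping any aqueous workup, to leave the hydrobromide.
5. I will examine the crude solid by LC-MS. My product should show a 1:1 bromine pair. Measured from its lighter peak, the chloro analogue would be 44 units down with a 3:1 pair, and the debrominated one 78 down with no halogen pattern. NMR splitting would not distinguish chloro from bromo.
6. I will obtain elemental or halide analysis before assigning a formula weight, since a wrong HBr count would bias every calibration solution.

If the pilot is clean, the remaining 2.9 mmol will need 29 mL of methanol and 0.87 mL of acetyl bromide.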